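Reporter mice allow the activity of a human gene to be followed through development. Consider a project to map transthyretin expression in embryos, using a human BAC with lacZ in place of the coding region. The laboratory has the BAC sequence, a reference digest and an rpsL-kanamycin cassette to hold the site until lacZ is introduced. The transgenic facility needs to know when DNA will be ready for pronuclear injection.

The injection date depends on recovering a stable intermediate, and ordinary recombineering efficiencies cannot promise one. Although the cassette carries its own promoter and never reaches the mouse, its orientation can affect the BAC's stability in bacteria. At human transthyretin, insertion in the gene's direction fails to give stable clones, whereas the opposite arrangement is recoverable. The cause is unknown, and the evidence extends no further, so untested loci call for both designs.

Let U and D be the 50 sense-strand bases before the start codon and after the stop codon. Read the cassette from promoter to kanamycin end, and let RC mean reverse complement. Written 5′ to 3′, the primers are:

Forward = U + RC(last 24 cassette bases)

Reverse = RC(D) + first 24 cassette bases

Verify candidates by junction PCR and pulsed-field analysis of digests, then retransform to remove unmodified BACs. Set a provisional date only when regrown clones retain the correct digest and streptomycin sensitivity. Allow further time to introduce lacZ in the gene's direction, retransform, digest and sequence.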